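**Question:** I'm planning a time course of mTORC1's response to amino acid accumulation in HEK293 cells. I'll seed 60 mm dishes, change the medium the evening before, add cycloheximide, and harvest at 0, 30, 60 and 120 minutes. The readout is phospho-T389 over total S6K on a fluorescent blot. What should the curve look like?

**Best answer:** Your stimulus comes from halting a process on which much else depends. Anything coupled to that process can shift too, and if it affects your measurement, its share is credited to the change you intended. Plant physiologists see such coupling when they block photosystem repair with streptomycin. Removal of a protective pigment also slows, possibly because the enzyme responsible responds to the stalled repair.

In your dishes, unstable proteins will dwindle while amino acids accumulate, and some restrain mTORC1. Expect phosphorylation to rise, then, but possibly by more than amino acids would explain.

One such protein is the GATOR1 subunit NPRL2. Its tagged, overexpressed form has a half-life near 15 minutes, leaving about a quarter at your first treated harvest. Native NPRL2 may be steadier, and the size of any bias is unknown, but you couldn't assign this curve to amino acids alone.

Instead, starve for 50 minutes, restore normal amino acid levels, and lyse 10 minutes later beside starved controls. If you need cycloheximide, measure NPRL2, intracellular amino acids and phosphorylation at 0, 5, 10, 15 and 30 minutes, with vehicle controls. Unless the last two rise before NPRL2 falls, report only a response to translation inhibition.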